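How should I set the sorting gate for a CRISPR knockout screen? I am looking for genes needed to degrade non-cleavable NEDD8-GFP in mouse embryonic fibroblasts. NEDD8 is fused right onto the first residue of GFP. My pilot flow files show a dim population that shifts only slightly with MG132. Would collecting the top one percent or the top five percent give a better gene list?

Most people would tighten the gate, but that cannot recover cells whose stabilized reporter barely glows. Direct NEDD8-GFP fusions are almost dark in mammalian cells. Add an eight-residue spacer first, which can restore fluorescence while preserving turnover. Evidence for this is narrow, so test it in your fibroblasts with 10 µM MLN7243 for two to three hours. Divide the increase in mean fluorescence by the increase in GFP band intensity, and compare with a proven destabilized GFP on the same linear-range blot. Choose gates once the two values are comparable.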